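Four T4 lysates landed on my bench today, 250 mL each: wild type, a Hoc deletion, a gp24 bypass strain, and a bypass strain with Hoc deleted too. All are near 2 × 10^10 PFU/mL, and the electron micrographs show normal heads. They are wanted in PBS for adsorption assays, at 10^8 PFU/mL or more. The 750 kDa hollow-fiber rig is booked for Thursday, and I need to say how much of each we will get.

I cannot promise one yield for all four. The strain missing both gp24 and Hoc may lose infectivity in the rig even at gentle pressure. Normal micrographs do not rule that out, nor does Hoc's small role in heat tolerance.

Do I even need to concentrate? I have two hundred times the required titer, so I can afford dilution. I will run portions of the double mutant over Sepharose 4B in PBS by gravity, pool the void-volume peak, keep it cool and retiter before use.

Thursday becomes a pilot, with most of each lysate held back. Each mutant I want to pump goes beside wild type at the planned pressure, flow and pass count, with an unpumped aliquot waiting in PBS. I will plate input, exchanged material, concentrate, permeate, rinse and control in replicate that day. Recovery is titer times volume out, divided by titer times volume in. An unchanged titer after tenfold concentration would mean I had lost 90%.

The evidence is too limited to supply a safe pressure, so only repeated, adequate recoveries will justify scaling up.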